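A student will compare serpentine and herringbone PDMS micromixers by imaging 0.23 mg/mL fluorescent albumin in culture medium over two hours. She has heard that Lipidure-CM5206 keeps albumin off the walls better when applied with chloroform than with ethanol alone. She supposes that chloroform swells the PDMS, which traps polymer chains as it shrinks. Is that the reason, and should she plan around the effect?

**Does the solvent matter here?**

Yes. Channels coated from ethanol can adsorb albumin as bare ones do, adding wall fluorescence to her mixing profiles. Coating from ethanol/chloroform leaves less bound albumin.

**Is her explanation right?**

It is possible, but has not been demonstrated. A more continuous film or altered PDMS might also account for it. None of these changes the recipe.

**What should she do?**

Working in a fume hood, she should check a briefly exposed spare for distortion, coat both mixers with 0.5 wt% polymer in 1:9 (v/v) absolute ethanol/chloroform, and dry them fully.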